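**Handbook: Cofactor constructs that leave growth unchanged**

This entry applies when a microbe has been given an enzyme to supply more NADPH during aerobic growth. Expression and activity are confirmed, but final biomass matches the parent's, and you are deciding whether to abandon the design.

1. Culture both strains with an antioxidant and with solvent alone, because the enzyme may cause oxidative damage that offsets its benefit, especially on formate. Try 10 mg/L butylated hydroxytoluene, using at least three clones each.
2. Compare engineered-to-parent biomass ratios. Retain the design if the protected ratio exceeds both one and the unprotected ratio, since equal improvement shows only general stress relief.
3. Check reactive oxygen species yourself, because findings vary between laboratories. If protection fails to lower them, the question remains open.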